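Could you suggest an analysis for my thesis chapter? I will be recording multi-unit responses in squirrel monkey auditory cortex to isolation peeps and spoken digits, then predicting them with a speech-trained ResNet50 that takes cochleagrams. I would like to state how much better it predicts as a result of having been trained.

Compare it with a brand-new ResNet50 at default initialization, carrying over no trained weights, biases or normalization statistics. Avoid making the control by shuffling your weights. In this setup that predicts worse than starting fresh, especially for monkey calls, and so flatters training. The same penalty isn't established for other architectures.

Keep the fixed preprocessing and readout procedure identical, and run several seeds as insurance. For peeps and digits separately, report the trained score minus the new network's average, alongside a linear model fitted to a strong cochleagram.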